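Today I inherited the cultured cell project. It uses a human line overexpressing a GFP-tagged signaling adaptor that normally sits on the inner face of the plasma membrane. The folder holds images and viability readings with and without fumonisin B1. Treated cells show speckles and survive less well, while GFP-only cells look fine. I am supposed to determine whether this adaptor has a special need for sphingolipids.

I have nothing harmless at that membrane to compare it with. In yeast, disrupting sphingolipid synthesis can make even anchored GFP punctate and toxic while sparing soluble GFP. I cannot assume human cells do likewise, so I will check.

I will express GFP with a plasma membrane lipid anchor, match the adaptor's abundance, and confirm its location and harmlessness without drug. Then I will compare speckling and, separately, treated viability divided by untreated viability. Only what the adaptor does beyond anchored GFP can count toward a special requirement.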